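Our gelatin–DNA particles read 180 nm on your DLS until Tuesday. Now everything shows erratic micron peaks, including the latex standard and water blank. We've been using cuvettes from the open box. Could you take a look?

My best bet is dust in the cuvettes from that open box. With the latex and water affected too, your particles are probably fine. Before anyone opens the instrument, try these in order:

1. Take a cuvette from a sealed pack, rinse it three times with freshly 0.2 µm filtered water, then fill, cap and measure it. A clean blank gives a low, steady count rate and essentially no correlation curve. Ignore its reported size, since the software will fit noise.
2. If the counts still spike, suspect the water, syringe or tips. Change all three and discard the first millilitre through the filter. Check for bubbles and allow two minutes for temperature equilibration.
3. Once the blank is quiet, make a fresh latex dilution in filtered 10 mM NaCl, as the old one may be contaminated. If it reads within specification with a PDI below 0.1, rerun your particles, unfiltered.
4. If fresh latex fails, check the holder for spills, the cuvette seating, and whether settings changed or vibrating equipment arrived on Tuesday. Then restart and allow 30 minutes to warm up.

Running the same filtered water in an old cuvette will confirm whether to bin the box. If nothing helps, send me the count traces and correlation curves for the blank and latex, as the optics may need servicing.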